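An addition can't show its full worth if the system is already getting the same thing. That links both of today's readings.

Binding proteins usually become harder to melt when given their ligand, yet some show no change until extensively dialysed. They probably come out of the producing cells with their sites already filled.

And bacteria fed casamino acids, a protein digest, can obtain iron through something in the digest itself. Controls then grow well with no added iron carrier, and a useful test compound appears to offer nothing.

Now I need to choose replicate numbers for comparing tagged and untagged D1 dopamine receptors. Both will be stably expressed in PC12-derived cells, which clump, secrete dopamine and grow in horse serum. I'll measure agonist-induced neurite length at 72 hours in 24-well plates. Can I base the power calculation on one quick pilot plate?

That calculation needs an effect size, and my control has a private supply of stimulus that would shrink it. Secreted dopamine is probably my version of the prebound ligand and the digest: D1 cells extend neurites without agonist, selected or not. I'd budget for too many wells and might still miss a defective tag.

I can't omit an ingredient that the cells make. So both lines will grow and be plated in 10 µM haloperidol to block D1. Next day I'll wash thoroughly, then deplete dopamine with 10 µM reserpine in vehicle and agonist wells alike. Those differences, and their scatter across independent platings, will set my replicate numbers.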